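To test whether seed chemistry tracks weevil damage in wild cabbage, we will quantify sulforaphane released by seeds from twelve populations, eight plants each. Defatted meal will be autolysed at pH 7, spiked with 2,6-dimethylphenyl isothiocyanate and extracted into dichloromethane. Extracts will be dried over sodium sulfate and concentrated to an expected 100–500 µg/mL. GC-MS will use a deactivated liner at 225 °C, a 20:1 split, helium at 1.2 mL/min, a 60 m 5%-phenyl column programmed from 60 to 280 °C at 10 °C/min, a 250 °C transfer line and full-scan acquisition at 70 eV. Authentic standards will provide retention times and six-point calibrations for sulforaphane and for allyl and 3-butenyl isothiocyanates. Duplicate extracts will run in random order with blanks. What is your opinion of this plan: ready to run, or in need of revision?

The extraction deserves a look first, because cabbage seeds can divert glucoraphanin to a nitrile during autolysis. That would matter if you wanted total precursor content, but you are measuring sulforaphane released under fixed conditions, so diversion is part of the trait. Evaporation during concentration could cost you some allyl isothiocyanate, but sulforaphane is much less volatile. Sensitivity also looks adequate, since a one-microlitre injection would put roughly 5 to 25 ng on the column.

Heat is the more serious concern. Sulforaphane is an alkyl sulfoxide that can eliminate methanesulfenic acid to form 3-butenyl isothiocyanate. A 225 °C inlet is hot enough to drive this, and a deactivated liner cannot prevent a reaction that needs no active surface. The long passage through a 60 m column, with elution at high temperature, offers further opportunity for breakdown.

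Authentic standards would compensate if the same fraction decomposed in every injection. However, seed extracts and accumulating liner residue can change that fraction relative to clean standards, and your stable aromatic internal standard will not track the loss. Duplicates could therefore agree while both are biased.

The breakdown product makes this especially awkward in wild cabbage, which also releases genuine 3-butenyl isothiocyanate from gluconapin, in amounts that can differ widely among populations. Material formed in the inlet has the same retention time and spectrum as the natural compound. You could therefore attribute weevil damage to the wrong chemical, with nothing unusual appearing in the sample chromatograms.

I would revise the plan in one respect, by quantifying the isothiocyanates with reversed-phase HPLC and UV detection, after gently transferring the extracts into acetonitrile and confirming separation with your standards. Your expected concentrations should be ample, and the sampling and autolysis can stay as they are. I am confident that the GC conditions risk appreciable conversion, although I cannot predict its extent on your instrument or how far it would distort the population comparison.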